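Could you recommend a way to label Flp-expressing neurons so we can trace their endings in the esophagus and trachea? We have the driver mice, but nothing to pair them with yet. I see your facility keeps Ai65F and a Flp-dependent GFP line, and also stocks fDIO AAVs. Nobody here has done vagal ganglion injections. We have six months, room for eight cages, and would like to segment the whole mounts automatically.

I'd cross your driver to both reporters and let Flp-negative tissue decide. Ai65F's bright tdTomato fills fine axons, but it can also label esophageal and tracheal blood vessels without Flp, which segmentation could mistake for nerves. Favor the GFP line if it proves clean. Neither needs surgery. Confirm that the stock is Ai65F, since the parent Ai65 also requires Cre.

1. Set up three breeding cages now, ideally with homozygous reporters, leaving five for offspring. You should have adults in about three months. Meanwhile, stain both organs from reporter-only adults of each line, since leak may vary. Keep a few Flp-negative littermates too.
2. Check the first animals' vagal ganglia, DRG and target organs. Compare ganglion labeling with RNAscope, as Flp can miss many neurons. Developmental Flp activity labels cells permanently, and labeled enteric neurons or epithelium could confuse tracing.
3. Perfuse, open both organs lengthwise, pin flat and postfix in 4% PFA overnight at 4°C.
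4. Stain with anti-GFP or anti-RFP for about three days, use a far-red secondary to avoid autofluorescence, and clear if needed. With Ai65F, add tomato lectin to identify vessels.
5. Collect confocal stacks at 20x with 1 to 2 µm steps from four to six mice. Train ilastik on a few stacks, with vessels as a separate class, and validate against hand tracings.

Switch to an fDIO AAV if both crosses label too broadly or you must establish vagal origin. Ganglion injection is the most selective route, but arrange training early and allow four weeks for expression. Retro-orbital PHP.S, at around 10^12 genomes per mouse, avoids surgery and developmental labeling, although it also reaches other peripheral neurons.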